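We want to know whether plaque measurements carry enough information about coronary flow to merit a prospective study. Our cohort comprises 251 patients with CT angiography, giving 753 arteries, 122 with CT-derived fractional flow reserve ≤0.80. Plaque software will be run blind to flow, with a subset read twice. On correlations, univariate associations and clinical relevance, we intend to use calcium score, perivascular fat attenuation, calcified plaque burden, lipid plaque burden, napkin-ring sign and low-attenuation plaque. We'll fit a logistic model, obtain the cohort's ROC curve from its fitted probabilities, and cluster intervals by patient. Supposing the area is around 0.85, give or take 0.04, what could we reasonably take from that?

Let's start with what the outcome responds to. CT-derived fractional flow reserve is calculated largely from lumen geometry, so plaque predicts it mainly by accompanying narrowing. Both come from one scan, and calcium blooming could raise measured burden while shrinking the apparent lumen. That could contribute in heavily calcified arteries, but it would have to misclassify many vessels to create this much discrimination. Real disease is the likelier source.

Now suppose plaque carried no information. Fitting and scoring on the same arteries would still lift the area above 0.50, but with six predictors, 122 positives and 631 negatives, we'd expect roughly 0.55 to 0.60. With a strong signal and about twenty events per predictor, optimism is smaller, roughly 0.01 to 0.02. Univariate screening and correlation within patients may add a little. We'd need to lose something like 0.15 to reconsider the study, which is implausible here. Bootstrapping patients, with selection repeated, would put a number on it.

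So we can reasonably conclude that these measurements discriminate well between arteries above and below the CT-derived threshold, and that a prospective study is justified. We'd report 0.85 as apparent performance, with its clustered interval, and plan around roughly 0.83 in similar patients. Whether plaque adds to stenosis severity or predicts invasively measured flow reserve is what that next study should establish.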